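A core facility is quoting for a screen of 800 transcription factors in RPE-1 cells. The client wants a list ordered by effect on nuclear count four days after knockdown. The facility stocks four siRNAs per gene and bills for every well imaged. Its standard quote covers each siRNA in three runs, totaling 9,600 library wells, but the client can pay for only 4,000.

1. Which design fits the budget?

Combine each factor's four siRNAs in one well, in equal amounts totaling 20 nM, and run two independent replicates. These 1,600 wells can rank genes as reproducibly as 6,400 wells of duplicated singles. Set y = log2(count + 1) and z = (y − median)/(1.4826 × median absolute deviation) across each plate's library wells, assuming most factors are neutral. Sort by mean z.

2. Should the other 2,400 wells fund three more repeats?

They should not if the first two agree. The dominant error belongs to the sequences themselves, which silence the same unintended transcripts every time. Test new sequences instead, starting at the top of the list and using separate wells for validation.

3. How can the facility tell whether pooling suits these cells?

The evidence is narrow and some work favors singles, so it should screen a sample of genes in both formats with matched replication. It should correlate each with averaged independent siRNAs from another vendor, expect modest agreement, and bootstrap over genes. Only a clear win justifies the cost of singles.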